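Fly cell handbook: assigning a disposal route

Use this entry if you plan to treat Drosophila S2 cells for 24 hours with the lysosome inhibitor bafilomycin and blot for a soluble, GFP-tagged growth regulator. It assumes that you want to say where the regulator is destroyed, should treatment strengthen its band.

A full day of inhibition leaves time for indirect effects. In budding yeast lacking the phosphatase Sit4, removing the vacuolar protease Pep4 strongly raises overexpressed Aly2-GFP, but in the cytoplasm. Whether fly cells respond similarly is unsettled; if so, your blot would mislead.

1. Image individual treated and untreated cells with a lysosome marker, because degradation there requires entry. Use anti-GFP staining, since acid dims GFP.
2. If the fusion enters, test whether bafilomycin blocks its cleavage, because entry alone isn't breakdown.
3. Name the lysosome only when both tests agree. Otherwise, report increased abundance.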